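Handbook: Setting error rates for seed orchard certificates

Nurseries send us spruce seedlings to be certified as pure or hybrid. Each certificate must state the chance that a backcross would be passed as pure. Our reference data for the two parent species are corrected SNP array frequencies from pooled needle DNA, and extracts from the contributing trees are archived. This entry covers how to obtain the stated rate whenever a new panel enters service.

The usual approach is to simulate seedlings directly from the reference frequencies, but this can promise too few false passes. Pool measurements can widen the apparent distance between species, even after correction and with a near-perfect r². Validation on additional pools repeats the error.

1. Retrieve the extracts behind several pools and genotype them one by one, avoiding calibration trees where possible. Using one comparison population throughout, obtain genome-wide and panel Fst from each data type. This is the essential measurement, because the size of the inflation is poorly established and may depend on the array and DNA quality.

2. Convert pool frequencies of 0 and 1 to ε and 1 − ε. Base ε on the genotyped frequencies of alleles that the pools failed to detect, with 0.025 as the default. A marker wrongly treated as fixed appears more decisive than it is.

3. For every frequency f, generate values from Beta(kf, k(1 − f)), with k initially 200, and retain the first that is closer than f to the other species. The restriction matters because unrestricted draws add more scatter. Apply it to any reference containing pool data, and exempt fully individually typed references.

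4. Verify that panel Fst between the simulated parents has declined by at least the amount found in step 1. Otherwise, use a smaller k, which produces larger moves.

5. Simulate backcrosses, apply the certification threshold, and record the fraction passed as pure. This is the error that matters to the nursery.

6. Run the procedure again on provenances excluded from marker discovery, and base the certificate on that run, since panels flatter the populations used to choose them.

7. Label the rate as a conservative simulation estimate, and keep the altered frequencies out of the reference database. They are intentionally biased, and the heuristic has not been validated on real hybrids. Check it against controlled crosses when these are available.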